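A normal macrophage count in a mouse's inflamed abdomen might persuade a hurried reader that the cells migrate normally. Their movement can be impaired all the same, possibly with sluggish arrival offset by equally sluggish departure.

Dim labelling of new mitochondrial protein in T cells invites a similar error. It looks like weak synthesis, but cells can clear the labelled protein into lysosomes while excess dye is being washed out warm. Neither a head count nor a glow separates what came in from what went out. We ask plate reader users to bring this to plans like the following.

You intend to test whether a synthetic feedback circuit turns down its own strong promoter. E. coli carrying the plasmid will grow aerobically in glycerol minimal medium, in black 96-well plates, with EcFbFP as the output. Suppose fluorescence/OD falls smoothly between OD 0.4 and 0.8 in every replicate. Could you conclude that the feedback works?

That conclusion would turn a change in amount into a change in rate, although disposal affects amounts too. Reporter synthesis matches the arriving macrophages, and reporter breakdown matches the clearance in T cells. A circuit with no working feedback could therefore pass your test.

Under strong expression in minimal medium, and in glycerol particularly, EcFbFP gives falling fluorescence/OD without any repression. Degradation explains some of this. New protein may also stay dark for lack of flavin, though that is unproven.

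We recommend rebuilding the circuit with iLOV, plus a YFP version in the same vector and host. Run both aerobically in your glycerol medium, correct each for nonexpressing cells, and compare slopes of log fluorescence/OD during exponential growth. Report that the promoter turns down only if they fall together.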